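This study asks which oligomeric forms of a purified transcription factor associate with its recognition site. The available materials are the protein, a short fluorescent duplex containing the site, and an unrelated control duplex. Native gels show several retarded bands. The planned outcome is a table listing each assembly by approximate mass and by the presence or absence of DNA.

The probe is short, so it would add little mass to an oligomer on an SDS gel, which can size assemblies that native shifts cannot. We will fix reactions mildly with glutaraldehyde, run them unheated through SDS-PAGE at 4°C, and overlay fluorescence with protein stain. Despite its poor reactivity with the fixative, duplex DNA can remain with the protein. Band position will therefore give size, and fluorescence will indicate DNA. Because this is established only for human and mouse p53, we will first compare fixed, unfixed and probe-only lanes.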